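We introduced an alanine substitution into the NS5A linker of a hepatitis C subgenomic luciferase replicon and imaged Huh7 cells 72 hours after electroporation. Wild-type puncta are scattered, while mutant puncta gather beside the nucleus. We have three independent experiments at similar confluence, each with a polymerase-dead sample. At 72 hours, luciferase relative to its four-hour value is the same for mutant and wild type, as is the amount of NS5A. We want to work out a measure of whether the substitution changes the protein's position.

A replicon makes its proteins from the RNA it copies, so every image reflects both the protein's properties and the amount of replication. A mutation can therefore change the picture by two routes, directly or by lowering replication. To isolate the first, you must hold the second constant.

The four-hour luciferase signal reflects input RNA, which gives:

Relative replication = (mutant at 72 hours / mutant at 4 hours) / (wild type at 72 hours / wild type at 4 hours).

When this falls well below one, both routes are open, and you need unrelated, equally impaired mutants for comparison. Here it equals one and protein levels agree. Wild type is already the matched control, so the ordinary comparison is right.

Set background with the polymerase-dead sample and choose positive cells at random. Measure each punctum's shortest distance to the nuclear outline, summarize per cell, and compare across the three experiments. Consistently shorter distances show redistribution. Localization findings vary between laboratories, so check that the shift appears in each of your repeats.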